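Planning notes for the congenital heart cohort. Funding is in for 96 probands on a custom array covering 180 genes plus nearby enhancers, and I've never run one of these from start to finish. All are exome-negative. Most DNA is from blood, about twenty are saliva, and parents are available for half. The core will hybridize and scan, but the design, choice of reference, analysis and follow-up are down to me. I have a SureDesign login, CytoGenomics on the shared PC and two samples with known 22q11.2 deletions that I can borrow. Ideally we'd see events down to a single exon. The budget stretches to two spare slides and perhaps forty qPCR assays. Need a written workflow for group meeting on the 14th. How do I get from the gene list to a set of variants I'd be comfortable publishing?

I'll use an exon-focused 8x60K design, pilot it, and reserve qPCR for publishable candidates. The probands need twelve slides, leaving sixteen arrays for controls and repeats. A 4x180K would improve intronic coverage but double the slide count.

In SureDesign, I'll fix the genome build and target five or six probes per exon, extending into the flanks for short exons. Enhancers get probes every 200 to 300 bp, with the remainder covering introns, recurrent cardiac CNV regions including 22q11.2, and a backbone at roughly 150 kb. Before ordering, I'll list exons with fewer than two unique probes as blind spots.

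DNA should be intact and measured by Qubit, with A260/280 of 1.8 to 2.0 and A260/230 near 2. I'll submit 500 ng against sex-matched commercial reference, using one lot per sex. Saliva gets cleaned up and batched separately, since bacterial DNA inflates its concentration. The first spare slide will carry both 22q11.2 controls, a self-self hybridization, three bloods and two salivas. Those deletions won't establish single-exon sensitivity, so I'll try to swap in a known exonic deletion too.

In CytoGenomics, I'll start with ADM-2 at 6, GC correction and centralization on, Fuzzy Zero off, two probes and an absolute mean log2 ratio above 0.3. Raising the threshold can lose small real CNVs while keeping long, shallow artefacts. Heterozygous deletions should approach -1 and duplications +0.58, so I'll instead require at least a third of a call's probes (two in a three-probe call) to reach -0.8 or +0.5. These cutoffs are provisional and unsuitable for mosaics. I'll relax them if known variants look shallower, locking settings after the pilot.

I want derivative log ratio spread below 0.2 and will repeat above 0.3. I'll inspect every profile with a second reader, including uncalled targets, check recurrent calls for reference CNVs, remove common variants using DGV and gnomAD-SV, and prioritize with ClinGen and DECIPHER. Exome read depth offers free supporting evidence.

Forty qPCR assays cover two reference loci and about nineteen candidates at two assays each, or fifteen allowing for redesigns. I'll run triplicates with available parents, verify parentage before claiming de novo status, and use junction sequencing where duplication orientation matters. Confirmed variants get ACMG/ClinGen classification. For the 14th, I'll bring the coverage report, DNA inventory and pilot layout.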